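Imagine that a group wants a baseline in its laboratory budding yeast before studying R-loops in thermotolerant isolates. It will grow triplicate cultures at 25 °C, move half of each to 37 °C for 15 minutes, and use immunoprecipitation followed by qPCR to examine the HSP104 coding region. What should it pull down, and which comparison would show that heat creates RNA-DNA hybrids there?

An immunoprecipitation signal arises when a DNA fragment stays attached to the target through every handling step. In S9.6 DRIP, a hybrid must survive extraction and then bind the antibody in measurable amounts. Hybrids at constitutive YEF3 do so, yet heated HSP104 yields no induced signal. If hybrids form there, as is likely, DRIP would still miss them if they were too unstable, short or infrequent.

The alternative is to fix a hybrid-binding protein in place inside the cell. This is R-ChIP, and with tagged RNase H1 it shows induced enrichment at HSP104. Its requirements give the procedure.

1. The enzyme needs a handle and controlled expression. Use FLAG-tagged yeast RNase H1 under tet-off control, repress it with 5 µg/mL doxycycline, and release it for 16 hours.
2. Induction must be abrupt. At OD600 0.5–0.6, add one volume of 49 °C medium to half of each 25 °C culture and hold at 37 °C for 15 minutes.
3. Occupancy must be preserved. Fix 20 OD units at culture temperature in 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes, then quench with 0.27 M glycine.
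4. Bound fragments must be isolated. Lyse, sonicate, clear for five minutes at 2,500 × g, and reserve 2% as input. Bind the rest to 25 µL anti-FLAG agarose overnight at 4 °C, then wash.
5. DNA must be freed. Elute in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS for 10 minutes at 65 °C. Incubate with 16 µg proteinase K in 250 mM NaCl for an hour at 42 °C and 30 minutes at 65 °C, then purify.
6. Induction is a difference. From qPCR, calculate Δ = heated percent input − unshifted percent input.

If the enzyme also crosslinks to active chromatin independently of hybrids, Δ will include that contribution. Empty vector cannot estimate it, whereas a tagged hybrid-binding-deficient enzyme can. The group should therefore run all three strains, and infer induced hybrids when Δ for the intact enzyme exceeds both Δ for the vector and Δ for the mutant.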